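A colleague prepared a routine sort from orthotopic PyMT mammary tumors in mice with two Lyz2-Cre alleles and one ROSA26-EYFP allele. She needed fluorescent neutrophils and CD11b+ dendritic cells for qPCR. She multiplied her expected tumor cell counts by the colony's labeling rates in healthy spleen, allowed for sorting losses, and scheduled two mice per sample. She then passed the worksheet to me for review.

Recalculate with about 20% labeling for tumor neutrophils and 50% for CD11b+ dendritic cells, the same allowance as for tumor monocytes and macrophages. Tumor labeling can fall well below splenic rates despite a second Cre allele, leaving her with perhaps a third of the neutrophils she expected. Because reports conflict, she should verify this in a few tumors first, measuring EYFP within marker-defined populations against a tumor-bearing Cre-negative control. She should stain their blood and lungs too. Better-labeled lung neutrophils and almost entirely positive alveolar macrophages would argue against a faulty mouse line.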